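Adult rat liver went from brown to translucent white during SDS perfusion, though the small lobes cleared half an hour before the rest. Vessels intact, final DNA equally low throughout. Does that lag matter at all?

No, a half-hour lag is normal. Lobes differ in size, portal branching and how they lie in the dish, so the small ones often clear first. With intact vessels and equally low DNA throughout, your run worked, and I would keep the protocol as it is.

Keep judging the endpoint by the slowest lobe and wash out the SDS thoroughly as usual. For quantitative comparisons between livers, sample the same lobe each time.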